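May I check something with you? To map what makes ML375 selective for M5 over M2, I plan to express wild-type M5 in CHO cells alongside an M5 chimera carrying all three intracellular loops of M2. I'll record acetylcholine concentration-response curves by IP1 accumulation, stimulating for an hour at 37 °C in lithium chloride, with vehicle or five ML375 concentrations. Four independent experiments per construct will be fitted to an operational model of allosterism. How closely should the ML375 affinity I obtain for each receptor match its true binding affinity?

Before thinking about the fit, I need to ask whether both receptors will produce IP1. M5 does so through Gq/11, whereas M2 couples mainly to Gi/o. That preference is largely set by the intracellular loops, especially the second loop and the ends of the third. Replacing all three should therefore remove most Gq coupling, even if the chimera reaches the surface and binds both ligands normally.

Could a modest loss of signalling be tolerated? Yes, because the operational model accommodates differences in expression and efficacy. Here, though, I expect a near-total loss. Gi-derived βγ subunits can stimulate phospholipase C, but in ordinary CHO cells that response is usually weak, and I would not count on it to support a family of inhibited curves.

For wild-type M5, my concern is whether ML375 equilibrates and remains free in solution. With preincubation, matched solvent and concentrations spanning its affinity, that should cause only modest error.

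I would therefore expect the wild-type estimate to lie within roughly two- to threefold of the binding affinity. The chimera will most likely give flat or very small acetylcholine responses and no reliable affinity at all, which would say nothing about whether the loops determine ML375 selectivity. I would check surface expression and acetylcholine responsiveness first, then compare the constructs by radioligand binding, measuring how ML375 shifts acetylcholine competition against tritiated N-methylscopolamine. To keep the IP1 readout, I would co-express Gqi5 or Gα15 with both constructs and include wild-type M2.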